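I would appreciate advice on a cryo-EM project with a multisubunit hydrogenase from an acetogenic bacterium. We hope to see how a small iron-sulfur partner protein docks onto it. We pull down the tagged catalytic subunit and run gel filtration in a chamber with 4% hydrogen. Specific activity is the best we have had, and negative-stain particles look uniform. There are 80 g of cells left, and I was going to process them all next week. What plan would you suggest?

Save most of those cells until you know which atmosphere keeps the partner attached. Uniform, active particles could all be missing it. Your chamber gas is a substrate that can reduce the enzyme, and conditions that protect metal centers do not necessarily protect binding. With E. coli formate hydrogenlyase, purification under hydrogen gives active protein almost devoid of FdhF, while air leaves some FdhF bound and damages the catalytic site. That knowledge comes from one enzyme in one laboratory, and the mechanism is unsettled, so test your own system.

1. Split a small part of one cell batch in two.
2. Purify one half in the chamber and the other in air, matching lysis, buffers and columns.
3. Identify the partner in the complex's gel-filtration fractions by mass spectrometry.
4. For each half, divide the partner's band intensity by that of the tagged subunit.
5. Scale up the condition with better retention, provided the yield is sufficient for grids.

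If air works better, accept the lower activity, describe the interface as air-exposed, and reserve anaerobic material for active-site questions.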